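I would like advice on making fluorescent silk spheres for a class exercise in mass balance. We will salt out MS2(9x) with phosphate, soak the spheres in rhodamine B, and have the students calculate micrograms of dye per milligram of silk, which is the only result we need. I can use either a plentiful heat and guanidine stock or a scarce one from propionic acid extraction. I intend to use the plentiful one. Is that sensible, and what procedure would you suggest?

Yes, that is sensible. The choice would matter with cationic doxorubicin, which loads better into the more negative spheres that acid-purified silk forms. Your cargo is net-neutral rhodamine B, and spheres from the two routes take up similar amounts of it. Since the amount is all you need, either stock will serve.

Begin two days before the class. Bring the silk to 10 mg/ml and combine one part with ten parts of 2 M potassium phosphate at pH 8. Let it stand for 2 hours at room temperature, then dialyze against water overnight. The next day, set up tubes containing 1 mg of spheres in 1 ml of aqueous dye at 25 µg/ml, and leave them until morning.

Have the students pellet the spheres and read the supernatant against rhodamine B standards. They should subtract that concentration from the starting one, multiply by the volume, and divide by the mass of spheres.

Use your plentiful heat and guanidine stock, and save the other for work that needs it.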